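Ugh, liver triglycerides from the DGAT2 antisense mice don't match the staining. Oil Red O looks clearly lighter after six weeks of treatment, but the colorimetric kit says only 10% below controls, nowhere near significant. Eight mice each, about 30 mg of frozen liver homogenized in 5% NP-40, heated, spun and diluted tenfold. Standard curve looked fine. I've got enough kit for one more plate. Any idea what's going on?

My best bet is that the prep is losing fat from your fattiest samples. NP-40 can only carry so much, and the excess floats during the spin, pulling controls down toward the treated values. I'd check these in order:

1. Look for a creamy layer on the spun extracts. If present, reheat to 80–100°C, cool and vortex twice with more buffer, or preferably extract fresh tissue by Folch.
2. Compare your raw absorbances with the top standard. Fatty liver can saturate the assay at tenfold dilution despite a good curve. If readings cluster near the top, dilute further.
3. If you skipped no-lipase blanks, free glycerol could be diluting the difference, so subtract it.

For the last plate, I'd Folch-extract 30 mg from each liver, dry an aliquot of the organic phase with Triton X-100, and resuspend in water. Run all 16 in duplicate at two dilutions, equivalent to your current one and fivefold weaker. That takes 64 wells, leaving 16 for glycerol blanks, 12 for detergent-matched standards and four for old extracts. Higher recovery from the new control extracts would confirm the loss.

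If the difference is still 10%, trust the chemistry and restain both groups together for blinded scoring. Oil Red O varies with droplet size, section thickness and lobe, so use the same lobe for both measurements.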